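Below its threshold, a perfectly capable system looks dead. Take hydrogenases, enzymes that we can stain in a gel by feeding them hydrogen. With the few percent in an anaerobic chamber, even a major form can stay invisible, probably because it needs more gas than the others. Pure hydrogen reveals it.

Or take neurons labelled with a fluorescent gene that a second, diluted construct switches on. A dilution suited to the hippocampus can leave the cerebellum's Purkinje cells dark, probably because their switching threshold is higher. In both cases, a customary amount hides whatever requires more.

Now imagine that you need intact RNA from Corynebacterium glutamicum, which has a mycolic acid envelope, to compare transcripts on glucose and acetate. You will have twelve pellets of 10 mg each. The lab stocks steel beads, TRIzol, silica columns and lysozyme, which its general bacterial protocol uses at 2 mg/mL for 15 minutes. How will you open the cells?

You might try that protocol once and let it decide whether enzymes are any use. But its dose was set for easier targets. It's your chamber gas, your hippocampal dilution, and Corynebacterium may be your Purkinje cell. You would see little RNA, declare the envelope impenetrable, and reach for the beads.

Here's why I'd hesitate. Rhodococcus and Gordonia have that kind of envelope too, and twenty times the lysozyme, given an hour, yields intact RNA nearly every time on a silica column. Steel beads mostly fail with them, as does TRIzol after the enzyme. No analogy would tell you those details, and we can only suspect that they carry over.

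So pilot it on spare pellets. Add 100 µL of 40 mg/mL lysozyme, with no detergent, and leave them for an hour at 37 °C. Follow with the kit's lysis buffer, the column and DNase. Run the ordinary dose and a no-enzyme tube alongside, and commit your twelve samples only if you get a useful yield with two sharp ribosomal bands.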